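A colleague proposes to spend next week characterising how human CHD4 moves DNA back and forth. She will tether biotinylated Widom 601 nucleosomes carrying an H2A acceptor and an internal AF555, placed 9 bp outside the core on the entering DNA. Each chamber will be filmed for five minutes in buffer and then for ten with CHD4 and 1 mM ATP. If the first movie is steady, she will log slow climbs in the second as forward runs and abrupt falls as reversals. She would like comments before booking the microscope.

The main weakness is the baseline. A steady movie in buffer shows that the nucleosome is stable, but says nothing about what happens when CHD4 binds. With this construct, binding in the absence of ATP causes slow climbs about half as high as those with ATP. Roughly two thirds of climbs end in a reset either way, so her scoring would find runs and reversals in a chamber with no fuel. In addition, this dye placement reduces sliding, though it does not abolish it. Laboratories do not all see the same thing, so she should measure both effects on her own material.

I recommend these changes.

1. Add a chamber with CHD4 alone and another with CHD4 and AMP-PNP, a non-hydrolysable ATP analogue. Keep the enzyme concentration and imaging settings constant.
2. Apply one scoring rule to all chambers, and ascribe to hydrolysis only the height gained with ATP over both controls.
3. Prepare nucleosomes that differ only in whether they carry the entry dye. Run their sliding reactions in neighbouring native-gel lanes and use the same stain for both. If the labelled ones reproducibly slide less, the label interferes. If they slide equally well, the extra chambers are still needed to account for binding.
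4. Log the falls simply as resets, without deriving a direction or run length from them. They might be failed attempts caused by the dye, departure of the enzyme or relaxation of strained DNA, and the gel cannot tell these apart.
5. Follow productive sliding with a second construct labelled on a linker-free exit end. Its FRET is unaffected by binding and falls as DNA leaves the core. It complements the entry measurement without replacing it.

She should run the gel first, then book enough microscope time to include both added controls.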